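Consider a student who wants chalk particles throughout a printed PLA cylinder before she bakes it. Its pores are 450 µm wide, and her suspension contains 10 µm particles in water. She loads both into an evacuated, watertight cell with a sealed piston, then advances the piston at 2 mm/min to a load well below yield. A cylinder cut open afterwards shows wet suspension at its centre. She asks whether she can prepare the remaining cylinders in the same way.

She can. When would such a slow stroke worry us? In a mould that drains, concentrated slurry can coat poorly at a few millimetres per minute, probably because it loses water and thickens before entering the pores. There we would press at about 100–200 mm/min. Her cell, however, is watertight. Taking longer gives the water no way out, and the cut cylinder shows that the suspension reaches the middle. She should keep her usual speed, stay below yield, and go on to heat the samples and inspect their coating as planned.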